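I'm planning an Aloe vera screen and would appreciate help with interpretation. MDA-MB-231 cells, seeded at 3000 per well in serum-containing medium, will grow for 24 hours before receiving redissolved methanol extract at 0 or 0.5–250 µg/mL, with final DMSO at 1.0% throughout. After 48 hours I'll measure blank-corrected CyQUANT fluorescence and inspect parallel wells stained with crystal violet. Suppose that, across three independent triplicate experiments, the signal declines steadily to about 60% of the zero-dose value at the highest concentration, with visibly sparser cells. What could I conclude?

CyQUANT dye fluoresces when bound to cellular nucleic acids, so within its linear range the signal tracks the number of cells in the well. It does not depend on metabolic dye reduction, which plant compounds can distort. Crystal violet gives you a separate view of the attached cells, and seeing fewer of them confirms that the decline is more than fluorescence quenching by the extract.

You might wonder about the 1.0% DMSO, which can slow growth somewhat over 48 hours. However, every well contains the same amount, including your zero-dose reference, so its effect is already in the baseline. A constant solvent concentration cannot account for a decline that follows extract dose, and MDA-MB-231 cells generally keep growing at this level.

You could therefore conclude that the extract reproducibly and dose-dependently reduces MDA-MB-231 cell number under these conditions, leaving about 40% fewer cells than vehicle at 250 µg/mL after 48 hours. That is modest activity for a crude extract. Since the signal never reaches half of the control value, report the IC50 as greater than 250 µg/mL rather than extrapolating one.

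Describe the effect as reduced cell number, because slower division, death and detachment all lower these readouts. Your controls will double roughly once or twice during treatment, so slower proliferation alone could produce a value of 60%.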